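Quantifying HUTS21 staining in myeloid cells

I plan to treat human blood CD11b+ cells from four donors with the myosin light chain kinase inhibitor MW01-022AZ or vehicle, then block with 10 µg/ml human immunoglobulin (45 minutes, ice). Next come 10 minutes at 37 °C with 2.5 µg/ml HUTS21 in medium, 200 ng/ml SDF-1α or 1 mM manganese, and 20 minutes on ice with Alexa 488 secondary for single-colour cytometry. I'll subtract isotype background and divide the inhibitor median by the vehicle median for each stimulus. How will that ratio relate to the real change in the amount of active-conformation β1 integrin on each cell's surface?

The fluorescence reflects HUTS21 bound to an epitope exposed on active β1, plus autofluorescence and nonspecific binding. Without active integrin, staining should fall to about the isotype level, so subtraction leaves an approximately proportional signal.

An inhibitor that lowered total surface β1 would also weaken staining. However, halving the signal this way would require losing about half the surface integrin, which is unlikely during a brief treatment. Such a loss would also still be a real decrease in active β1 per cell. A parallel total-β1 stain matters only for claiming that the active fraction changed.

HUTS21 can itself stabilise the active conformation at 37 °C. At roughly 17 nM for ten minutes, though, capture should still scale with epitope availability, and the common proportionality factor cancels between inhibitor and vehicle. Serious compression would require labelling much of the available integrin pool, which is more plausible with manganese than with SDF-1α.

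Finally, CD11b+ blood cells can include both neutrophils and monocytes, which differ in β1 abundance. A pooled median mainly follows the majority population, but paired samples share the same composition, and scatter gating separates the two without another colour.

The ratio should therefore approximately track the real fold change in active surface β1 on a typical gated cell, so that 0.5 means about half as much as with vehicle. It will be least precise in medium alone, where staining may approach background. Because it includes basal activity, it describes the total active amount under each stimulus, and isolating the stimulus-induced increment requires subtracting the corresponding medium value first.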